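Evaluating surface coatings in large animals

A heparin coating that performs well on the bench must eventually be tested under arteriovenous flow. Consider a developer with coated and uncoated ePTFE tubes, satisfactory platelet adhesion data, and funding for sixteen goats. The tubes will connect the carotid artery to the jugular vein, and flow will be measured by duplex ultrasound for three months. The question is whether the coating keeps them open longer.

Although the neck offers two convenient sites, each goat should receive a single tube. Tissue growth near the venous junction can constrict the outflow of either version. With two implants, both major drains of the head may narrow in roughly a month, causing potentially fatal brain edema. An untouched jugular provides a reserve, although the grafted vein may still narrow.

Randomly allocate eight goats to each version, balancing left and right, and confirm by power calculation whether more are needed. Image both jugulars weekly. If both are narrowed, consult the veterinarian promptly and examine the animal more often, however good the flow. A swollen head or any neurological sign is an emergency.

At necropsy, section the venous junction and outflow vein, because an apparent clotting failure may be neointimal hyperplasia. Inspect the brain after early deaths, and keep those animals in the patency denominator to avoid flattering the result.

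This precaution rests on limited, inconsistent reports and may not be needed in every herd. Investigators should check it by following vein diameters in their first animals beyond week four.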